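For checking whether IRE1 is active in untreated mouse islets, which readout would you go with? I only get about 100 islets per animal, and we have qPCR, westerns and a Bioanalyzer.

I'd measure spliced Xbp1 by RT-qPCR, relative to total Xbp1. It reports IRE1's RNase activity directly, and beta cells have enough basal splicing that 100 islets from one mouse should be plenty.

- Lyse the islets straight into the buffer of a micro-scale column kit, and include DNase. Expect a few hundred nanograms to about a microgram of RNA, and reverse transcribe 100 to 200 ng.
- Use a published mouse assay with one primer spanning the junction left by removal of the 26-nucleotide intron, plus a pair for total Xbp1 and two reference genes.
- Make controls from spare or pooled islets. Thapsigargin at 1 µM for four hours gives a strong positive. The IRE1 RNase inhibitor 4µ8C, at about 30 to 50 µM for four to six hours, should lower the basal signal against vehicle. That drop is your best evidence that the signal reflects ongoing IRE1 activity.

Handling is the main trap, because isolation stresses islets and glucose itself stimulates splicing. Lysing immediately keeps you closest to the animal but includes isolation stress, while overnight recovery reflects your culture conditions. For basal activity I'd recover overnight, keeping glucose and timing identical between mice, and lyse a portion fresh if the claim concerns the living animal.

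If the junction primers prove nonspecific, or you want a percentage spliced, amplify across the intron and run the products on a Bioanalyzer DNA 1000 chip. Use the molarity of each peak and keep cycle numbers low, since heteroduplexes can form an extra peak and distort the ratio.

I'd skip westerns here. Phospho-IRE1 antibodies are often unreliable at basal levels, and one blot could use an animal's whole yield. For supporting evidence, measure the XBP1s target Dnajb9 in the same cDNA.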